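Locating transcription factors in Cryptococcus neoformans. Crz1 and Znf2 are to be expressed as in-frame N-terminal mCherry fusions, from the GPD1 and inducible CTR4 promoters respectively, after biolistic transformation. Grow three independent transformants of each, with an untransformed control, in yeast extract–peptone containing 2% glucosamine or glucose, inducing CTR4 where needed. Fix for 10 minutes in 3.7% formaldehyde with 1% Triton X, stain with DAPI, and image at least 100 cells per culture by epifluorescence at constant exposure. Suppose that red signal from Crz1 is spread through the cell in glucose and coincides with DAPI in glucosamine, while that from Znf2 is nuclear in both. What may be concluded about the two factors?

Your red signal starts with a construct integrated at a variable site and copy number, and three transformants make an insertion artefact unlikely. Both promoters override native control, so the images report where the protein goes, and say little about how much the cell normally makes.

Once translated, the fusion could misfold, lose activity or shed its tag. Free mCherry would spread through the cell, which might resemble Crz1 in glucose, but it would not concentrate in nuclei in glucosamine. To create your result, the tag would have to confer sugar-dependent nuclear targeting on Crz1 while leaving Znf2 nuclear throughout. That is implausible, and a damaged fusion would more likely aggregate or stop responding. The tag could still impair transcriptional activity, but your localisation claim does not depend on that.

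At fixation, Triton could let soluble protein escape before it is cross-linked, leaving a falsely nuclear pattern. However, formaldehyde is present from the start, and identically treated glucose cells retain their diffuse signal. Extraction would have to be nearly complete in one medium only. At the microscope, the untransformed control accounts for autofluorescence, and DAPI is spectrally well separated from mCherry.

Going back to the cultures, replacing glucose with glucosamine also removes the preferred carbon source. Crz1 responds to several stresses, so this could contribute to the trigger, although the relocation would be just as real. Yeast extract–peptone without added sugar would separate the two.

You can conclude that Crz1 accumulates in the nucleus during growth in glucosamine compared with glucose, consistent with activation through calcineurin, while Znf2 is nuclear in both and shows no such switch. Znf2 could still be regulated through expression or activity. FK506 would test calcineurin dependence, and complementing the deletion mutants would support any further claim about function.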